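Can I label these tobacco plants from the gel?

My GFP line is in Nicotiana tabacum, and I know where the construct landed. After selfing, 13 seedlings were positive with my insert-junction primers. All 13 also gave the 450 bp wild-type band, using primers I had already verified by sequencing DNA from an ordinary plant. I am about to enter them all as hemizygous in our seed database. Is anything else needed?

Those labels could misclassify homozygotes, which should make up about a third of your carriers. Tobacco is allotetraploid. With both target alleles interrupted, primers that behave perfectly on ordinary DNA may amplify the other subgenome's same-sized copy.

Sequence the 450 bp band from those 13 seedlings and inspect the bases that distinguish the subgenomes. The target sequence supports hemizygosity, while the other copy indicates a probable homozygote. If all 13 match the target, chance is a poor explanation, at about 0.5%. Suspect an abnormal insertion and prefer another line.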